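Transwell assays are meant to count cells that cross a porous membrane. Usually only its underside is scored, so cells that cross and then drop off go uncounted, and a treatment that loosens attachment can seem to block migration.

Similarly, flushing a mouse's vessels before sectioning its brain dates clotting in cerebral malaria too late, probably because loose early clots wash away. Both methods overlook whichever part of the target fails to stay where it is collected.

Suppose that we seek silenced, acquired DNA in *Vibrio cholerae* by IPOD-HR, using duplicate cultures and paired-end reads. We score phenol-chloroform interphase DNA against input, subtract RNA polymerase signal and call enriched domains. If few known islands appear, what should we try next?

The interphase, like the membrane or section, shows only what stays there, so complexes that go elsewhere will look unbound. Here, though, comparison with input already records the loss, and reanalysis can find it.

In this species, AT-rich regions overlapping H-NS binding often score negative, probably through different partitioning, while positive domains are GC-richer and favour metabolic genes. A looser positive threshold cannot reach the troughs.

1. Smooth the robust z-scores over 256 and 512 bp.
2. Seed domains where the 512 bp track's median over at least 1,024 bp exceeds the 256 bp track's 90th percentile.
3. Multiply scores by −1, recompute thresholds and repeat, keeping both classes separately.
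4. Accept negative candidates only if they are reproducible, poorly transcribed and already depleted before polymerase subtraction.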